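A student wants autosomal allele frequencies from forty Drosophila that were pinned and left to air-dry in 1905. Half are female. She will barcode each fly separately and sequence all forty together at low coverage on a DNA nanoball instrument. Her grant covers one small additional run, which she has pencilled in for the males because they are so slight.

Reads like these come from whatever DNA survived as each body dried and then aged in its drawer.

1. Which flies will probably need the additional run?

The females will. Their larger bodies may rot longer before drying, which appears to outweigh their extra tissue.

2. Are the males too small?

No. One milligram of fly can yield a good genome a century or two later.

3. How should she divide the reserve?

She should provisionally allow for seven to ten females and two males. Findings elsewhere are mixed, so she should check each sex's insert lengths, mapping and duplication in the first run.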